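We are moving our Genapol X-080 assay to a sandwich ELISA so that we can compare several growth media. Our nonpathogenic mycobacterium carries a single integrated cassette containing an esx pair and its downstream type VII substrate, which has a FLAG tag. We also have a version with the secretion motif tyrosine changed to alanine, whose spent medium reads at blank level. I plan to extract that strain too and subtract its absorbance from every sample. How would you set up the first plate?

Hold off on that subtraction, because blank medium does not predict a blank extract. A motif mutant can remain as extractable as the normal protein, so you might subtract almost all of your genuine signal.

First rebuild the cassette without either esx gene, retaining the promoter, the substrate's ribosome-binding site and its unmutated, tagged coding region. This can abolish both release and extractability while production continues. It has been shown for only one substrate, and mutating a second motif residue is an unproven alternative.

Use the first plate for validation. For all three strains, load whole-cell lysate, medium, extract and lysed extracted pellet, with standards in matching buffers. Blot the same samples for FLAG, a lysis marker and an endogenous surface protein.

Adopt the deletion as your baseline if the markers behave normally, its medium and extract are blank, and its cells are clearly positive, even without any buildup. If its extract stays positive, try a mutant of the secretion machinery, since other esx copies, pair-independent export or nonspecific extraction may explain it. Finally, check exposure by immunostaining intact cells.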